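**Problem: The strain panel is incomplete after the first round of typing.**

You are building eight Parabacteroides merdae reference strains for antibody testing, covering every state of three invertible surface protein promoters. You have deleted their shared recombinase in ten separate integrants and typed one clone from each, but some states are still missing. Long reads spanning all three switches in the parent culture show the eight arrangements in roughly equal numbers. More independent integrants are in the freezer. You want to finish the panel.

**Likely cause:** The sample is too small. Ten random clones will seldom cover eight states.

Missing states are a deeper problem when the parent strongly favors certain orientations. Deletion preserves that skew, and a rare combination can take hundreds of clones to find. It then pays to return the recombinase to one deletant on a replicating plasmid and cure the plasmid after flipping. Your long reads, however, show that every arrangement is already common. There is no bias for a plasmid to remove, so continue the ordinary screen.

**Remedy:**

1. Set the screen size. For a 95% chance of recovering a particular state, use n = ln(0.05)/ln(1 − p). At p = 1/8, this gives 23 independent clones. About 40 give the same confidence of covering all eight.
2. Resolve more of the frozen integrants, taking one confirmed markerless deletant from each. Sibling colonies may share orientations and should not be counted as independent.
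3. Type all three promoters by orientation PCR. Include the wild type, which should give both products at each site.
4. Work in batches until the gaps are filled. Restreak the clones and, where possible, bank several independent isolates per state.
5. Verify that the intact recombinase gene is absent, then passage and retype. Each site should keep one orientation.
6. Sequence each switch to check its inverted repeats, and measure transcripts from all three loci in every strain. An ON promoter does not guarantee the same expression in every background.
7. Look for settling before using optical density to match cell numbers for antibody tests.

**If the problem persists:** Build any state that remains missing by allelic exchange. If a purified deletant regains both orientations, investigate whether a second recombinase recognizes that site.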